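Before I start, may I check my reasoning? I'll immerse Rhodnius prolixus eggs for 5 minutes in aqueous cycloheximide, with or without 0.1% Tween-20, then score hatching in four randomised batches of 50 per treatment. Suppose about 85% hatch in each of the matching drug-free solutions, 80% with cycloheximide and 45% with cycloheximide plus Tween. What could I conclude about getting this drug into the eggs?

Let's start with what soaking an embryo in a drug relies on. Familiar insect protocols were developed largely on Drosophila, where we can remove the chorion with bleach and then breach the waxy layer with a solvent. They assume that the liquid wets the surface and has a route inward. Our Rhodnius egg keeps its thick chorion and waterproofing, although it has small openings near the cap. We would expect water alone to deliver little, while a surfactant could plausibly help wet those openings.

Now we put up the numbers, with 200 eggs per treatment. Cycloheximide alone takes hatching from 85% to 80%, a difference small enough to be sampling noise. With Tween, it takes hatching from 85% to 45%, so we lose nearly half of the eggs that would otherwise hatch.

Could Tween itself be killing embryos by damaging membranes? It would need to cause most of that 40-point fall, yet the matching Tween-only eggs hatch at 85%. We can dismiss that explanation.

Could Tween instead sensitise embryos to drug that was already getting in? Hatching cannot strictly exclude this, but we would need a mild detergent, harmless alone, to reach the embryo and greatly increase its sensitivity after a five-minute dip. Better access through the shell is the simpler explanation.

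So we can reasonably conclude that 0.1% Tween-20 improves delivery of cycloheximide, enough to stop development in a substantial fraction of eggs, while the drug alone has little effect under these conditions. We have inferred entry from its biological effect, so we have not measured the internal dose or shown that it all entered during those five minutes. The comparison is sound as planned.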